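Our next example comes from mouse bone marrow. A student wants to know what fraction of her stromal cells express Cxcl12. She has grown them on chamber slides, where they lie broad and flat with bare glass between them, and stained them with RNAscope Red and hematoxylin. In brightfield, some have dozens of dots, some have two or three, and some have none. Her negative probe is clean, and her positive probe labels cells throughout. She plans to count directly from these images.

Can she do that? Recall when a brightfield count goes wrong. In a marrow section, tiny cells are pressed together, and their stained nuclei cover so much of the field that weak red signal disappears. There you would use the dye's own fluorescence, viewed through a TRITC/Cy3 filter, before accepting a negative.

Now think about what is on her slide. Each cell is spread out and stands apart, with a wide expanse of pale cytoplasm and no neighboring nucleus across it. She can already see cells with just two or three dots. The crowding that hides signal is absent, and her plan is sound.

So she proceeds in the usual way. She selects fields without regard to their staining, counts the dots in every intact cell, and sets the minimum for a positive call from her negative-probe chamber. She divides the number of cells meeting that minimum by the number examined. She then reports that fraction for each culture, with dots per cell alongside it. Brightfield is enough for this job.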